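Anyone cataloguing the proteins of algal oil droplets would assume that a real droplet protein must be enriched in the droplet fraction. Yet in crude preparations a major coat protein can show no enrichment, possibly because contaminants dilute it while shed coat enters the controls. More generally, an entry requirement modelled on typical successes removes the real cases that behave differently.

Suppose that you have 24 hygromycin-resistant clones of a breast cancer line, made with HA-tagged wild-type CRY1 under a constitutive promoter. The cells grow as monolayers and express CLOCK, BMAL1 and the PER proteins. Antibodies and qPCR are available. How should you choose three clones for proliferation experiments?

The tempting requirement here is extra protein. Like enrichment, it is a comparison with a control that a true positive can fail, so working clones would be thrown out.

The reason is particular to this system. CRY1 inhibits CLOCK-BMAL1, probably cutting both native CRY1 and the PER proteins that protect it. Total protein can end up below parental despite over tenfold more mRNA and stronger target repression, although how often is unknown. Abundance can rescue the algal protein, but here the evidence must come from activity.

1. Never require increased total CRY1, even in a first pass.
2. Advance every clone with a full-length HA band, however faint.
3. Measure DBP mRNA against parental and empty-vector cells, using non-glycolytic reference genes.
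4. Look for lower PER1 and PER2 and higher BMAL1.
5. Choose the three that best fit this pattern, with repression reproducibly beyond the variation among controls.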